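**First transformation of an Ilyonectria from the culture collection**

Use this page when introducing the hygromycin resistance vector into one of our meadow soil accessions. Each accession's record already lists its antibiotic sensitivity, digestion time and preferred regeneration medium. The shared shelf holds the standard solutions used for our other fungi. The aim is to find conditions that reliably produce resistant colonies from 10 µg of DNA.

1. Mix fresh Tris-calcium buffer containing 200 g/L mannitol, because standard sorbitol stocks can cut Ilyonectria transformants to a few percent, or zero.
2. Heat gently until clear. Slow dissolving is normal this near saturation and is no reason to substitute.
3. Prepare 40% PEG4000 in that buffer, since much weaker or stronger PEG can fail.
4. Disregard the recorded regeneration preference here, as that sugar may hardly transform at all.
5. Count transformants from triplicates of mannitol, sorbitol and sucrose, each with 20%, 40% and 60% PEG, because this recipe is not widely validated.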